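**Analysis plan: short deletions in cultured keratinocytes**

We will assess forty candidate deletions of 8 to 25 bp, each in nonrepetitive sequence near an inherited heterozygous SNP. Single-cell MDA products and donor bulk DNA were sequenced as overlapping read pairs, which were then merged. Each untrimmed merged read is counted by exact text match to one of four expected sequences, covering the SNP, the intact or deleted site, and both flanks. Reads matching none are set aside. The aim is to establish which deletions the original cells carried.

Apply the conventional rule of perfect linkage, with no allowance for conflicting reads.

**Rationale.** An allowance is needed when counts come from short-read genome alignments, where faulty placement or clipping can make a deleted molecule appear intact. Our counts come from exact matches across the whole site. A read lacking eight or more bases cannot match the intact sequence, so an intact count represents an intact molecule in the library. Excusing it would weaken the artifact filter without correcting any misassignment.

**Procedure.**

1. We will tabulate the four sequence counts for every candidate in every cell.
2. We will require at least two deletion reads, all bearing the same SNP allele.
3. We will reject the candidate if any intact read bears that allele.
4. We will exclude deletions seen in the donor's bulk DNA and report sites with inadequate bulk coverage as unresolved.

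**Confirmation.** Passing candidates will be checked in unamplified DNA from a related clone where one exists, because sequencing the MDA product again cannot rule out a chimera formed early in amplification.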